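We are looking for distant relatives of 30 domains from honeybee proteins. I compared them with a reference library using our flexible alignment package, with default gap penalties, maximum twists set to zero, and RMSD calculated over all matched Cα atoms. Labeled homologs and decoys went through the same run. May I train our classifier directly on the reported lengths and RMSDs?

You may. Reported RMSDs need replacing when an aligner moves fragments separately, since that lets decoys fit almost as snugly as relatives. With maximum twists at zero, each of your pairs was superposed as one rigid body, so refitting would add nothing.

Use s = RMSD − mN, where N is aligned length and lower scores favor homology. Select m and the cutoff on your labeled pairs to reject the most decoys at the sensitivity you need. Confirm performance on held-out superfamilies, then score the honeybee domains.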